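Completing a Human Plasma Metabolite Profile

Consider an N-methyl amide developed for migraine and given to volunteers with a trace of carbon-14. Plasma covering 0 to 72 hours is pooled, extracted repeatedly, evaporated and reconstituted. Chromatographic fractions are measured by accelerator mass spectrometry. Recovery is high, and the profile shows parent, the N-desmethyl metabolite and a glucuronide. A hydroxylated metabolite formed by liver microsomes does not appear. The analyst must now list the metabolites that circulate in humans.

Before finalizing the list, analyze fresh, minimally processed plasma by LC-MS. During a long workup, an N-hydroxymethyl metabolite can lose formaldehyde and become the N-desmethyl compound. A label elsewhere in the molecule is retained, so recovery stays high while one expected metabolite is counted as another. LC-MS of the same extract inherits the error.

1. Reserve untouched frozen aliquots before pooling.

2. List the metabolites known from incubations, animals and earlier clinical samples, with their plausible breakdown products. A glucuronide lacking its hydroxylated precursor is a reason to look, although it does not prove that the precursor circulates.

3. Thaw aliquots spanning 0 to 72 hours and perform one cold protein precipitation without evaporation. Run them promptly by high-resolution LC-MS beside the fully processed extract. Search for every candidate, including parent plus 15.995 Da and parent minus 14.016 Da, and confirm by retention time and fragmentation.

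4. Compare metabolite-to-parent signal ratios between preparations. Disappearance with full processing indicates an artifact. To test for conversion, spike a standard or microsomal incubate into blank plasma and run both procedures.

5. Where validated assays exist, divide the assay area under the curve (AUC) by the radioprofile AUC over the same interval, for both product and parent. A distinctly lower ratio for the product suggests inflation. Agreement does not exclude conversion that is small or common to both methods.

6. Report a metabolite found only in fresh aliquots as circulating but unquantified, and its product as a possible sum of both. LC-MS responses differ between compounds, so quantification needs a calibrated, stability-controlled assay. Until fresh plasma is checked, write "not detected in processed extracts."

The evidence for this problem is limited to one drug, and neither the responsible step nor the size of the loss is established. Use the spiking test to check your own compound. If the metabolite demonstrably survives storage and workup, its missing peak supports a level below the detection limit.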